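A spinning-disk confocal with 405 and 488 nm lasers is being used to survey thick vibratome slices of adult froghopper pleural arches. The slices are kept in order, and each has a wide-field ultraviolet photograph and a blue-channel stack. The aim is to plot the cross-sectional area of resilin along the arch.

Write a voxel's blue signal as B = aR + bC, where R and C are its resilin and chitinous cuticle contents. At 405 nm, b is substantial and a is probably small, however the confocal scans. Therefore B cannot determine R.

Overnight staining with 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100 supplies another signal, D = cR + dC, excited at 488 nm and detected at 520–580 nm. Because c greatly exceeds d, thresholding D locates resilin. Remaining material emitting at 410–465 nm under 405 nm excitation is cuticle. Verify this nonspecific dye against the photographs, then multiply stained pixel counts by pixel area.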